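Why might cells seem to contain fewer founding virus genomes than they do? Plant virologists infer that number from how often two fluorescent tags turn up together. When one tag contributes less, doubly tagged cells become scarce, and a calculation that insists on an even split reads this as fewer founders. A wrong constant can thus pass unnoticed into a plausible result.

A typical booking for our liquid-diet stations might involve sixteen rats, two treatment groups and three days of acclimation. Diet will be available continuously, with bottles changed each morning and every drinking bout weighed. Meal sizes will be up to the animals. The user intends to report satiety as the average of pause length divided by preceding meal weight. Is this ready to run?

Look for the constants hidden in any such formula, because the reported value inherits their errors. Where the virologist assumes an even split, this user assumes that nothing remains from previous meals and that no part of the pause is independent of food. With chow, that exaggerates satiety after small meals. We suspect the same with liquid diet, so a treatment that merely shrinks meals could appear to strengthen satiety.

The recording can go ahead, but change the analysis to a regression of pause length on estimated meal-end fullness, with an intercept. Accumulate meals in order, subtracting emptying at k√x, where x is the current content. Liquids may empty differently, so don't borrow k from chow. Choose it by predicting held-out control pauses, and keep it equal across groups. Fit light and dark phases separately. Before comparing slopes, check that the line follows a moving average of the data and predicts pauses better than the ratio.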